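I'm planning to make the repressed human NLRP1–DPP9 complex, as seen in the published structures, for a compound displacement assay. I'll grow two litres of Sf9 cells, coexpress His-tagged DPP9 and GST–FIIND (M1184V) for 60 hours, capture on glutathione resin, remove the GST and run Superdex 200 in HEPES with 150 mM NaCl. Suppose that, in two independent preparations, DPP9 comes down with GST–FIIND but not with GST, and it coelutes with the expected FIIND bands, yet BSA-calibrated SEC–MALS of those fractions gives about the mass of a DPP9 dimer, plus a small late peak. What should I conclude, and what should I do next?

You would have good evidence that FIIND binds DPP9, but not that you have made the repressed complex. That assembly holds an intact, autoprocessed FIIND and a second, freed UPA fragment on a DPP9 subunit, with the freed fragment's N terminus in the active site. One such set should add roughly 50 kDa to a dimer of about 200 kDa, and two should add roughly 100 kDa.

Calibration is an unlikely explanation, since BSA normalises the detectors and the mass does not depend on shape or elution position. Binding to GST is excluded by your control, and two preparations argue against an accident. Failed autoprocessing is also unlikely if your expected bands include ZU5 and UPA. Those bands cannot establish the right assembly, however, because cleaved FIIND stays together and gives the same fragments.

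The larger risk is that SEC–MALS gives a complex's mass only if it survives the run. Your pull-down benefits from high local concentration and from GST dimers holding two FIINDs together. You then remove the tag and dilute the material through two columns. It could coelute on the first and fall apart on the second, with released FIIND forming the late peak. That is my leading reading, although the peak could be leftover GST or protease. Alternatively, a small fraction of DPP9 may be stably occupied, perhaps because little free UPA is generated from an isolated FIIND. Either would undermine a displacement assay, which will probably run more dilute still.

Before trying to stabilise anything, ask where each component of the intended complex would come from. It needs two UPAs for every ZU5, but your construct makes them in equal numbers and keeps them paired after cleavage. Nothing in the plan deliberately frees one. Dissociation and missing UPA may therefore be the same problem, with FIIND alone forming a weak binary complex. Concentrating or crosslinking that would still leave the active site without the fragment your compounds should displace.

Hold the assay and coexpress a third construct, with SUMO fused directly to UPA at Ser1213, so that cellular SUMO proteases expose the native N terminus. Purify as before. Results differ between laboratories and this may not hold in your system, so check by running preparations with and without added UPA on SEC–MALS at equal loading, fitting any overlapping peaks separately. Proceed only if a heavier, UPA-dependent species appears, at roughly 250 kDa for one loaded site per dimer.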